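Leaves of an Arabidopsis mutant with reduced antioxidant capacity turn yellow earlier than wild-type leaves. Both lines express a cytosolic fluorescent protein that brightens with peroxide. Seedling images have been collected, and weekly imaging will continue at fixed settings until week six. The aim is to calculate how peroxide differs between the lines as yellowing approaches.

First confirm, in each line every week, that fluorescence exceeds that of sensorless leaves and responds to peroxide addition and removal. To see why, write F = B + A × f(P), with background B, working sensor A and brightness f at peroxide level P. The background-subtracted mutant-to-control ratio is then (Amutant/Acontrol) × f(Pmutant)/f(Pcontrol). Chronic redox disruption may drive A toward zero faster than ageing does, making high peroxide look low. Whether your plants do this needs testing. At A = 0, F contains no information about P, so count those leaves as unmeasurable and assess late damage through 4-hydroxynonenal adducts.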